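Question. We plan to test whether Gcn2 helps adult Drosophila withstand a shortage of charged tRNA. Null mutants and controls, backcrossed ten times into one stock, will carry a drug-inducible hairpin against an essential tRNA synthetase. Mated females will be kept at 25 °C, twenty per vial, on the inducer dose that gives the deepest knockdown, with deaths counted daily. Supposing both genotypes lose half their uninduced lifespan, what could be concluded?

Model answer. Genetic background is the usual objection to a fly lifespan comparison, but ten backcrosses largely dispose of it. More troubling is that tolerance is being tested at only one level of injury, the harshest available. A protective pathway can probably compensate while some of an essential activity remains, but has little to work with once nearly all of it is gone. Animals with and without protection would then die together.

Here the hairpin inflicts the injury and Gcn2 is the proposed protection. Equal losses could mean either that Gcn2 is irrelevant or that it was overwhelmed. We could conclude only that it gives no detectable benefit at this dose.

Maximal RNAi against an essential gene can hide a mutant's sensitivity. It does so in gcn-2 mutant worms fed arginyl-tRNA synthetase RNAi, although in flies this remains a suspicion. To check it, titrate the inducer in control flies and find a dose that shortens life clearly but modestly. A loss of 15–20%, borrowed from worms, is a reasonable first target. Run both genotypes at that dose, at the original dose and without inducer, confirming similar knockdown by qRT-PCR. Then compare the fraction of lifespan that each loses. If strong induction was masking a role for Gcn2, the mutants should lose more than the controls at the weaker dose.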